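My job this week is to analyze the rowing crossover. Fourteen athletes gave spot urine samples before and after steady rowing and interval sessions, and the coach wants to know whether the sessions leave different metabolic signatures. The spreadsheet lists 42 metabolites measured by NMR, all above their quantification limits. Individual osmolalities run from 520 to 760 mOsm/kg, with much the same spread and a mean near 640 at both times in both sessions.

My default is to divide by osmolality and model the logarithms. Is there any reason not to here?

Division causes trouble when dilution shifts with time or treatment, as when athletes drink far more after the harder session. A reading that does not dilute, such as a noise floor, then acquires a false fold change equal to baseline osmolality divided by later osmolality.

Our osmolalities are distributed alike in all four groups. That ratio is about 640/640, or one, so the denominator cannot manufacture a rise after rowing or a gap between sessions. Everything is quantifiable, too. I have no reason to prune this panel for dilution artifacts.

I will divide each concentration in µmol/L by its own sample's osmolality in mOsm/kg, giving approximately µmol/mOsm, and take logarithms. Then I will fit session, time and their interaction, accounting for visit order and repeated measurements on each athlete. The coach will get the interaction estimates with confidence intervals, and I will control the false discovery rate across the 42 tests.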